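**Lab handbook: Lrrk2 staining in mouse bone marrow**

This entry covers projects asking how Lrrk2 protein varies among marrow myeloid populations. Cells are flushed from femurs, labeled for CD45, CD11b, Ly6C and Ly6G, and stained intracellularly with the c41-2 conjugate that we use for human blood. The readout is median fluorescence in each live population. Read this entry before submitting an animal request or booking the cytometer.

LRRK2 is about five times scarcer in cultured mouse macrophages than in human ones, so even a good antibody may fail to distinguish wild-type marrow from knockout marrow.

1. Request JAX 012466 BAC transgenics for the measurements. Extra unmutated mouse Lrrk2, driven by its own promoter, lifts macrophages to near-human levels. Replacing the clone would leave the shortage untouched.

2. Request knockouts for every run and a few nontransgenic littermates. The former define background, and the latter test native detection.

3. Titrate on fixed, permeabilized spleen cells, maximizing transgenic separation from knockout in the myeloid gate. Brightness alone can reflect nonspecific binding.

4. Run a marrow pilot, because the supporting evidence is sparse and may not transfer. Separation of transgenics alone means native protein is below detection. No separation means the stain needs troubleshooting.

5. Subtract each population's knockout median from its transgenic median, because background differs between cell types.

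6. Describe the data as overexpression, since extra Lrrk2 may change cell behavior. Immunoblot sorted populations when you need native levels.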